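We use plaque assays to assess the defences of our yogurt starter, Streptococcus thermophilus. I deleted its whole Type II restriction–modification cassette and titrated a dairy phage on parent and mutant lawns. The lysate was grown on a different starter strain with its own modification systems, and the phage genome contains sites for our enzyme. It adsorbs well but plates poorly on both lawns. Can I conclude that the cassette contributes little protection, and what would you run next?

You can't conclude that yet. Phage DNA carries the methylation of its last host, just as plasmid DNA does. Removing your methyltransferase may have derepressed a Type IV nuclease that recognizes those marks, so each lawn could be stopping the phage for a different reason. We don't know how widespread this is, but you can check.

Above all, make a lawn strain with an inactive endonuclease and a working methyltransferase. Fold restriction is the titre on that strain divided by the titre on the parent, using phage with unprotected sites. Calculate intervals from log titres across independent cultures. Parent-grown phage should bring the ratio close to one.

Next, plate your original lysate, parent-grown phage and cassette-mutant-grown phage on all three lawns. Suspect a second barrier if the cassette mutant strongly favours its own lysate over the parent's, relative to titres on the endonuclease mutant. Passage through the original host should erase that advantage if modification explains it.

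Finally, grow cassette-mutant lawns expressing the methyltransferase or carrying empty vector. Renewed repression predicts more plaques from methylated phage and no change for mutant-grown phage.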